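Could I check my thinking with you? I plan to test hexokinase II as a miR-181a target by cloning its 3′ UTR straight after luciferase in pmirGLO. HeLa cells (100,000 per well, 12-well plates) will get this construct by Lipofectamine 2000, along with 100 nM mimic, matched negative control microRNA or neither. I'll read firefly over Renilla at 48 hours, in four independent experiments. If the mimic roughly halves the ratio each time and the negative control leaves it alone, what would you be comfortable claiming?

If this experiment gave a false assignment, the unseen step would be the mimic acting on something other than the insert. The negative control has a different sequence, so it cannot reveal miR-181a acting on the vector itself.

That would require a potent site in the firefly transcript. A given seven-base seed match has roughly a one-in-ten chance of occurring in 1.7 kb of coding sequence, and coding sites usually repress weakly because ribosomes displace the silencing complex. A halving by this route is unlikely. Renilla on the same plasmid corrects for delivery and most general effects on expression, and a site in Renilla would raise the ratio.

Alternatively, 100 nM mimic over 48 hours could alter another regulator of the UTR. This is possible, but direct binding is simpler if the insert contains a good seed match.

The result would support the claim that miR-181a overexpression represses a hexokinase II 3′ UTR reporter about twofold in HeLa cells, most likely by targeting the insert. A seed-site mutant, run alongside empty pmirGLO, would establish direct action at that site. Claiming regulation of the native gene would require measuring endogenous hexokinase II.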